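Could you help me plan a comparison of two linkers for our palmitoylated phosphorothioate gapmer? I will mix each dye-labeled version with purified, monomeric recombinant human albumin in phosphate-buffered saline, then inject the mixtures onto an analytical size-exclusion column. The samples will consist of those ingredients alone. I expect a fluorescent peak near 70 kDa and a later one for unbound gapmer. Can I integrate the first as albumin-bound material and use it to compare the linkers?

Yes, you can assign that complex to albumin. The identity of such a peak is a problem in plasma, where other proteins can carry these conjugates at a similar size. The signal can even remain mainly at 60–80 kDa in plasma from mice lacking albumin. Your tubes contain just one protein, however, so there is no rival carrier to exclude. The ordinary analysis applies.

1. Inject albumin alone. Record its position by absorbance at 280 nm, and check for background in the dye channel.

2. Inject each gapmer alone at its working concentration. This locates the unbound material and confirms that it is resolved from the region you plan to integrate.

3. Prepare both versions at the same concentration with the same series of albumin concentrations. Keep the buffer, temperature and incubation time identical, and allow the mixtures to equilibrate.

4. Run replicates at a fixed injection volume and flow rate, alternating the two linkers so that instrument drift does not favor either one.

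5. Subtract the background and integrate both peaks. Calculate the recovered bound fraction as bound area divided by the sum of bound and free areas. If binding changes the dye's brightness, correct the areas for that first. Compare total recovery between the linkers as well.

6. Plot the fraction against albumin concentration for each linker. Compare them over the range where the curves are still rising, since two saturated samples will look alike.

Complexes can come apart during separation, so describe this quantity as the fraction recovered bound under your column conditions. You do not need depleted plasma or a panel of other proteins to answer your question. Label the early peak "albumin-bound gapmer", and take forward the linker that retains more at matched albumin concentrations if stronger retention is your goal.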